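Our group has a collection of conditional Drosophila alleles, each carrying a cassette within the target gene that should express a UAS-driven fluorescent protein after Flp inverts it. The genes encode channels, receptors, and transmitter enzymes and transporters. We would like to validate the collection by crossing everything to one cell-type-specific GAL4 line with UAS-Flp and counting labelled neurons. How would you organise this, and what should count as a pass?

A single pass mark would risk rejecting good alleles. An embedded reporter can be completely dark despite GAL4 and Flp, apparently when the cell silences its host gene.

Begin by listing which host genes your neurons express, using transcripts, staining or transmitter identity. Expect most cells to label for expressed genes, and few or none for markers of a transmitter they do not use. Assess receptors separately, since neurons receive transmitters they do not release.

Add an independent marker in another colour and calculate double-positive cells over marker-positive cells per brain. This is a lower bound on inversion.

From the outset, cross every allele predicted to be dark to nSyb-GAL4 with UAS-Flp, adding any unexpected negatives later. Reproducible, locus-specific labelling counts as a pass. Continued darkness implicates the stock or cross. Meanwhile, confirm your specific driver and Flp with an allele known to label those neurons.

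When both controls work, report zero for that pairing. Silencing is unproven and the evidence narrow, so use orientation-specific PCR on sorted cells if inversion itself matters.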